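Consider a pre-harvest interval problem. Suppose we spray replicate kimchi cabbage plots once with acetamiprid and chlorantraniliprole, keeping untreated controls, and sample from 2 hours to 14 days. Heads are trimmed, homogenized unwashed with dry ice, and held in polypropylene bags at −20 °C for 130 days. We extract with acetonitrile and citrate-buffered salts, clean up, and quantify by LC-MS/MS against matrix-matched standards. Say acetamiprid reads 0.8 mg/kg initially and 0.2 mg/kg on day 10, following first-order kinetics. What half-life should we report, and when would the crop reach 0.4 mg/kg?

The fall from 0.8 to 0.2 mg/kg is fourfold, or two halvings in 10 days. The first-order rate constant is therefore ln(4)/10, about 0.139 per day. Counting from the 2-hour sample instead of from spraying makes a negligible difference.

The main question is whether residues survive 130 days in frozen homogenate. Homogenization releases plant enzymes, and matrix-matched standards correct for ionization effects but not for storage loss. However, dry ice keeps the tissue cold during grinding, and −20 °C greatly slows both enzymatic and chemical reactions. Acetamiprid and chlorantraniliprole are essentially nonvolatile, resist hydrolysis at the mildly acidic pH of cabbage, and are generally stable in frozen crops for longer than this. Appreciable uptake by polypropylene from a frozen bulk sample is also unlikely.

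The effect of any loss can be sized. If every sample loses the same fraction over the same storage period, the ratio between time points is unchanged, and so is the half-life. The time to reach a fixed concentration would shift: a 10% loss would mean a true initial residue of about 0.89 mg/kg and a crossing about 0.8 day later. A delay of two days would require a loss of roughly a quarter, which is improbable for acetamiprid under these conditions. A fortified blank stored alongside the samples would document this.

Growth of the heads may also contribute to the decline, but that dilution really does lower the concentration in the harvested crop and properly belongs in a field dissipation half-life.

The acetamiprid half-life to report is 5.0 days, and the crop reaches 0.4 mg/kg about 5 days after spraying. This describes the mean residue in trimmed, unwashed heads under the trial conditions. A formal pre-harvest interval would also allow for variation around that mean and for the separate chlorantraniliprole curve.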